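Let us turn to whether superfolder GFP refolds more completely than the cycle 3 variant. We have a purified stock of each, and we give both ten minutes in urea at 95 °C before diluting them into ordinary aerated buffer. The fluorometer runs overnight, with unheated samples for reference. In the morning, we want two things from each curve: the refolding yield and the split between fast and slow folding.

Some of that light may come from molecules that never glowed before. Immature protein in a purified stock can apparently refold and then mature, typically adding a phase near 0.02 min⁻¹ worth 10–20% of GFP recovery. That inflates our yield and dilutes our folding fractions. We therefore fit a third exponential with its rate free. We also denature each variant with 5 mM dithionite and measure its reoxidation rate after dilution into aerated buffer. If the two rates agree, we report the third phase as maturation, calculate the split from the first two amplitudes only, and state whether our yield includes the third.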